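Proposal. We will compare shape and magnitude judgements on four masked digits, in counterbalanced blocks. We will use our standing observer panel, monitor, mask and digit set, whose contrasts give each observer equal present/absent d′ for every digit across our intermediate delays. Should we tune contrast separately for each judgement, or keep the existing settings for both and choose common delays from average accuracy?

Review. Fatigue might seem a threat, but counterbalancing shares it between the judgements.

Sorting a few items in two ways does invite a subtler problem, in which an incidental trait raises just one score. If a mask hides some digits better, and those share a response, observers can probably turn seeing nothing into correct answers. Pooled calibration would miss that.

However, the gain depends on a difference in detectability, and your digits are already matched individually, with this mask and these observers. An empty impression favours neither answer. Take the second option, since separate tuning would introduce a stimulus difference between tasks. Keep the existing contrasts, and choose common delays that hold both judgements off floor and ceiling.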